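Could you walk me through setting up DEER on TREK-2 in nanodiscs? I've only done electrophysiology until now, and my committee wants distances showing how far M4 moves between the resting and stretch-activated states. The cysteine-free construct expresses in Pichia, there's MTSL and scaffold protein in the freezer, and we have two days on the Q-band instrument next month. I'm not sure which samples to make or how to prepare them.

The catch is that ordinary nanodiscs provide no stretch, so you need a substitute. I'd compare untreated discs with discs whose lipid has been partly extracted by β-cyclodextrin. This mimics tension for MscS, but is exploratory for TREK-2, so include drug references and agree the approach with your committee.

TREK-2 is a dimer, so one cysteine gives one distance across the channel. Model labels on the down (4XDJ) and up (4BW5) structures using MMM or chiLife. Choose two exposed sites near the cytoplasmic end of M4, with distances of 2.5 to 5 nm and predicted changes of at least 0.5 nm. Patch both mutants to confirm stretch activation, and check whether your construct retains the cap disulfide, which reductants could break.

Start expression now, aiming for 1 to 2 mg per mutant. Reduce briefly with 1 mM DTT, desalt thoroughly, and immediately add tenfold MTSL per cysteine overnight at 4 °C. Remove free label and look for at least 70% labeling by continuous-wave EPR. Keep all later buffers free of reductant.

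For MSP1E3D1, start at a dimer:MSP:lipid ratio of 1:10:1000 with cholate-solubilized 3:1 POPC:POPG, rehearsing with empty discs first. Incubate for an hour, add Bio-Beads at 0.5 g/mL overnight, then purify by the channel's tag and gel filtration. Pilot 5 to 50 mM methyl-β-cyclodextrin and use the strongest treatment that leaves discs intact.

For each site, make untreated, cyclodextrin-treated and norfluoxetine samples (about 200 µM, favoring down). Six will fill two days. Exchange into D₂O buffer, add 20 to 30% deuterated glycerol, and flash-freeze at 20 to 50 µM dimer, typically 15 to 50 µL depending on the tube. Run four-pulse DEER at 50 K with 3 to 5 µs traces.

Measure untreated and norfluoxetine samples early, since resting discs may already contain up channels. Bring spares with the activator BL-1249 in case cyclodextrin does nothing, and report those as chemically activated. If protein allows, make another spare in the high-melting lipid DSPC, mixed at room temperature before detergent removal at 4 °C. Such discs favor expanded MscL, possibly through tension from underfilling. This is untested for TREK-2, so check whether the distances shift from your untreated sample toward the up prediction.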